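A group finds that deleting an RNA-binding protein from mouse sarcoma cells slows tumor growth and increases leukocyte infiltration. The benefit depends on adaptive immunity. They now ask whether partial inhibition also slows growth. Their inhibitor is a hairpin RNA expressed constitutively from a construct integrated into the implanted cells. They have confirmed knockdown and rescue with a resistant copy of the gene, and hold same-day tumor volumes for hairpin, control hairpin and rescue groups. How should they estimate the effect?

Each volume arises from an initial cell number multiplied by growth over time, with the host's response affecting the rate. Approximately, log V = log V₀ + kt, where k is the net growth rate and t is time.

With an injected drug, k could change through effects on both cancer cells and leukocytes. Such a drug can match a knockout's growth curve while reversing infiltration and bypassing adaptive immunity. Findings on this vary, so anyone switching to a drug should check leukocyte counts and Rag2-deficient hosts.

Here, however, the inhibitor is made inside the implanted cells. It acts in the same compartment as the deletion, and the host's immune cells receive no treatment. The ordinary comparison therefore applies.

With equal inocula and timing, subtracting the groups' mean log volumes cancels log V₀ and leaves the change in k multiplied by t. Calculate that difference and its confidence interval, using each mouse as one replicate, then exponentiate to obtain the geometric mean volume ratio. A ratio convincingly below 1, restored toward 1 by rescue, shows that partial inhibition slows growth.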